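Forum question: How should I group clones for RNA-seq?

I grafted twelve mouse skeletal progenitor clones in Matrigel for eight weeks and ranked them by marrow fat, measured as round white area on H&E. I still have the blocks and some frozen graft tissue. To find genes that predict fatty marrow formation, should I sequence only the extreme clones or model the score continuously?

**Best answer:** Either design could give you genes associated with leftover Matrigel, since gel pockets also appear round and white.

Validate the ranking first. Run perilipin on the blocks and Oil Red O on cryosections, including known fat processed the same way. Rescore using only perilipin-outlined spaces corroborated by lipid staining. With working controls, double-negative holes are probably gel, and your fat signal could disappear altogether.

Also confirm sinusoids, megakaryocytes and blood precursors, because your "marrow" might be inflammatory infiltrate. If real differences remain, sequence all twelve and model the corrected score continuously.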